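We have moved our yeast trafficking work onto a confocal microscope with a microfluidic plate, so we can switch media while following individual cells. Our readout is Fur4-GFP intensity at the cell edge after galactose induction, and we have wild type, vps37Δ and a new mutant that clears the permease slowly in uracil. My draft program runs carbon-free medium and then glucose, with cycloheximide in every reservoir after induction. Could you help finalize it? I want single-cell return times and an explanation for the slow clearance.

Take cycloheximide out of the shared reservoirs. It prevents detectable return of Fur4 even in vps37Δ, so your program could yield flat traces from cells fully able to recycle. Let glucose repression limit synthesis, and give the drug its own inlet.

For return times, run this program.

1. Load each strain into paired chambers. Your positive control is vps37Δ, because wild type routes the cargo to the vacuole.
2. Flow galactose for about 90 minutes and glucose for 20. Record each cell's background-subtracted edge intensity.
3. Flow carbon-free medium for about 60 minutes, until the outlines vanish.
4. Switch one chamber of each pair to glucose and the other to glucose with 0.1 mg/ml cycloheximide.
5. Image at about 3, 10, 30 and 60 minutes, adding frames if bleaching allows. Exclude endosomes near the edge from your masks.
6. Calculate 100 × edge intensity / pre-starvation edge intensity. Take return times only from drug-free chambers. Confirm in flasks that radiolabeled uracil uptake recovers too.

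If vps37Δ recovers only without the drug, you can use that block to explain the slow clearance.

7. Load fresh mutant and wild-type cells, then induce and chase as before, leaving Fur4 at the surface.
8. Flow either 40 µg/ml uracil or cycloheximide for up to two hours.
9. For the drug chambers, plot percent initial edge signal on a log axis against time, and compare slopes, checking them against uptake in flasks. A shallower mutant slope points to defective internalization. A normal slope alongside slow clearance in uracil points to increased recycling, plausibly from failed multivesicular body sorting.
10. Because these are different triggers, check that surface ubiquitination is normal and that the mutation does not worsen an ESCRT mutant's 5-fluorouracil sensitivity.

Matching slopes can conceal a small internalization defect. The block is also established only for one hour at this dose in vps37Δ, so extend your paired control if you fit later frames.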